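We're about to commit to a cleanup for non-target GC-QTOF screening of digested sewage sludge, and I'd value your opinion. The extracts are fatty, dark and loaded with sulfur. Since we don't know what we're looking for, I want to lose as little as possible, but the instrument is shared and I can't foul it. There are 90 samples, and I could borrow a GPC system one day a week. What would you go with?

I'd use GPC for the fat, followed by activated copper granules only where sulfur remains. GPC separates mainly by size, so it loses fewer unknowns than acid or strong sorbents.

A usual setup is Bio-Beads S-X3 with dichloromethane at 5 mL/min, injecting 5 mL of filtered extract containing no more than about 200 mg of lipid. Set the window with the standard mix of corn oil, phthalate, methoxychlor, perylene and sulfur, collecting from just after the oil until just before the sulfur. At about an hour per run, allow 12 to 15 borrowing days including blanks, or fewer with an overnight autosampler.

Choose coarse granules (10 to 40 mesh), which spare most semivolatiles, including several pesticides that fine powder degrades, probably because they have less surface area. Activate with concentrated hydrochloric acid, then rinse three times each with water, methanol and dichloromethane. Add until fresh copper stays bright, and refrigerate overnight.

Keep the discarded GPC fractions, since large molecules such as chlorinated paraffins can partly leave with the fat. Also keep some extract copper-free, because even granules can remove some compounds, such as thiols, and sludge may behave differently from clean solvent.

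Sterols and fatty acids partly survive GPC. If they dominate, fractionate on 5% water-deactivated silica and run each fraction separately, diluting the polar one. That is also my fallback if the GPC schedule is too slow, though it removes less fat.

Before committing, trial a pooled extract spiked with a chemically varied mix, alongside a procedural blank, and check it on an ordinary GC-MS. Protect the QTOF with a guard column, frequent liner changes and backflushing if available.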